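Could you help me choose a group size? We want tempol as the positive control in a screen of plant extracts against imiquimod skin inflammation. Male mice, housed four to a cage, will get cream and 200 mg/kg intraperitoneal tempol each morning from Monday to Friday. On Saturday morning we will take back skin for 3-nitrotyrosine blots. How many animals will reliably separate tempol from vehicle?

Group size depends on the difference present at collection, and your collection comes a full day after the treatment last acts on the animals afresh. Living tissue keeps clearing and replacing things during such a gap, so an early difference can vanish. In fly larvae, blocking the trafficking protein dynamin fills the gut with fat within hours, yet a day later the droplets have dwindled, possibly because uptake fails too.

Your control has a similarly brief window. Tempol lowers skin 3-nitrotyrosine within 30 minutes, but the signal is back at diseased levels by 24 hours, even when the inflammation improves. Nitrated proteins may simply be replaced once the drug clears. Extra mice won't recover that difference, and you could reject a sound screen because its control seemed to fail.

Add a Saturday injection of tempol or vehicle, staggered so that each mouse is euthanised 30 minutes after its own dose. Match the time since the last cream, and snap-freeze the skin immediately. Pilot this with about six per group, including healthy mice to confirm that disease raises the signal. Then calculate your numbers from the difference and scatter at 30 minutes.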